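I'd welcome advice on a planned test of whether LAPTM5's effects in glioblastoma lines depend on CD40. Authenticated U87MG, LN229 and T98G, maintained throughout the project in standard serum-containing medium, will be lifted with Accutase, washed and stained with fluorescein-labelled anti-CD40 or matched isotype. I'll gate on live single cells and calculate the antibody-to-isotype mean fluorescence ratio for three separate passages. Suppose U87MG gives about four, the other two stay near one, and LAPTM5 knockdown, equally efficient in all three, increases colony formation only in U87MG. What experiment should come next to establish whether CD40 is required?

Let's start with what the ratio measures: antibody binding relative to autofluorescence and nonspecific sticking. Without CD40 we would expect about one, so four suggests real surface expression. An imperfect isotype match could inflate it, but that is unlikely to give fourfold in just one line, and a knockout will check it.

Could serum culture have suppressed CD40 in the other two? Possibly, but we measure staining and colonies in the same cultured lines, so their present state is the relevant one. That only limits extrapolation to patients. The larger issue is that these lines differ in many genes, so one positive responder gives us only a correlation.

Next we should knock out CD40 in U87MG, using two independent guides in pooled populations alongside a non-targeting control, and cross each with control or LAPTM5 knockdown. We confirm loss of staining and equal LAPTM5 depletion, then compare the knockdown's fold effect on colony formation in each background. If the increase disappears without CD40 and returns with guide-resistant CD40 at near-native levels, CD40 is required in U87MG, provided the knockout cells still form enough colonies to reveal an increase. An undiminished increase means it is dispensable, and a smaller one indicates partial dependence.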